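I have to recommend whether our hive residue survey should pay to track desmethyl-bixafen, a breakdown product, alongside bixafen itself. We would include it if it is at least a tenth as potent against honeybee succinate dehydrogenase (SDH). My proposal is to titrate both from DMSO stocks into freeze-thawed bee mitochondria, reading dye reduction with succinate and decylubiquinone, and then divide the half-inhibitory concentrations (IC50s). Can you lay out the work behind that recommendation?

Each slope arises as SDH passes electrons from succinate to quinone, much of which you supply yourself. In freeze-thawed honeybee mitochondria, that added decylubiquinone changes how hard bixafen inhibits. Whether the breakdown product responds in step is an open question, and unequal shifts could carry your ratio across the cutoff.

1. Use a reaction that works on native quinone alone, succinate:cytochrome c reductase. Combine 25 mM phosphate at pH 7.6, 0.1 mM EDTA, 10 mM succinate, 1 mM cyanide and 3 µM rotenone. Load similar uninhibited SDH activity throughout, with identical DMSO below 25 µl/ml.

2. Start with 40 µM oxidized cytochrome c and monitor 550 nm. Deduct the rate remaining when 20 mM malonate shuts off SDH.

3. Before committing to full curves, locate each compound's approximate IC50. At that dose, replicate treated and solvent-only reactions both with and without 80 µM decylubiquinone. Calculate inhibition as one minus the treated rate divided by its own solvent control. This comparison matters most. Quinone is acceptable in this assay where inhibition stays the same. If either compound shifts, drop it for both, or give a separate ratio for each stated quinone level.

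4. Titrate toward 500 µM, stopping at the solubility limit, and fit the IC50s.

5. Because the signal also passes through respiratory complex III, bypass SDH by substituting 20 mM glycerol-3-phosphate for succinate. Use antimycin, a complex III blocker, for these blanks. An unaffected bypass points to SDH.

6. Where the bypass is inhibited, measure decylubiquinol:cytochrome c reductase at a fixed, reported quinol level. These two controls can give IC50s about fivefold apart in either direction. Name SDH as the main target only when both greatly exceed the succinate IC50. Bixafen in honeybees does not clear that bar, so describe its value as pathway inhibition with a possible complex III contribution.

Finally, divide bixafen's IC50 by the product's under matching conditions. State those conditions, and recommend tracking the product if the ratio reaches 0.1.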